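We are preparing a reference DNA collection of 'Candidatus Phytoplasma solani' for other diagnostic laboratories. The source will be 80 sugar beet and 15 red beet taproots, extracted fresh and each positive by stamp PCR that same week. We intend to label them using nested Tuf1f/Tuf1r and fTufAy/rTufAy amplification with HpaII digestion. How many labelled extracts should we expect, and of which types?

Decay in storage would be the natural fear, but these extracts will be fresh and just shown to amplify.

What limits your forecast is that admission and labelling rest on different reactions. Success at one target is no promise of success at another, so the yield depends on the second reaction's record in that material. The variety you see is likewise capped by the number of patterns that your readout can produce.

For you, this could mean only about 45 labelled sugar beets and few or no red beets, though evidence on red beet is very thin. The labels will read tuf-a or tuf-b, because tuf-d hides in the tuf-b pattern. I cannot predict your local mixture, but tuf-d can be the majority in beet, so you could send many laboratories a wrongly named standard.

Expect the usual nested PCR to leave up to about half of infected sugar beet taproots untyped, and prepare for it, even though the failure is unexplained. Take every extract with a missing or barely visible 940 bp band through fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1, starting from the original DNA. If your beets behave like those tested elsewhere, you should finish with around 90 products. Split each between HpaII at 37°C and a separate TaiI reaction at 65°C, which picks out tuf-d. Assign labels against references amplified with the same primer system, and confirm each genotype by sequencing before distribution.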